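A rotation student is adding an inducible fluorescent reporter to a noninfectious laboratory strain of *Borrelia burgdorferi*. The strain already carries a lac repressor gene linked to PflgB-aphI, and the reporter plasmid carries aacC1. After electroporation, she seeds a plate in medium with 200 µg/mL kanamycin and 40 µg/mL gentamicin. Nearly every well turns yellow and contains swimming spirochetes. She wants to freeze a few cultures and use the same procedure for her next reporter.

**Question 1. Does this growth show that the cells received the plasmid?**

It does not. The PflgB-aphI kanamycin cassette can also raise the minimum inhibitory concentration (MIC) of gentamicin about fourfold, from around 20 to around 80 µg/mL. Her parent may therefore grow in both drugs at their standard doses. Weak modification of gentamicin by the kanamycin enzyme is a possible but untested explanation.

**Question 2. How should she set the dose for the next transformation?**

She should keep kanamycin at 200 µg/mL, use at least 80 µg/mL gentamicin, and first confirm that the dose stops her own marked parent.

To do so, she tests the parent, a strain with neither marker, and a known aacC1 carrier across twofold dilutions from 10 to 640 µg/mL, at least in duplicate. She combines 100 µL of double-strength drug with 100 µL of culture at 20,000 cells/mL and incubates at 34°C in 5% CO2. After four or more days, she scans at least five dark-field views per well, treating even one motile cell as growth. Several days later, she looks for an orange or yellow color. The MIC is the lowest concentration that remains red and has no motile cells.

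Her dose must reach the parent's MIC while staying well below the carrier's. Because aacC1 generally permits growth at several hundred µg/mL, 160 µg/mL is reasonable for a parental MIC of 80. This margin is unproven for dense, lengthy selections, so she needs a no-DNA control at the same density throughout. A switch to semisolid medium would require a fresh measurement.

**Question 3. Can she rescue anything from the existing plate?**

She may be able to, since real transformants could be mixed with parental cells. She should passage candidates at the higher dose beside the parent. Cultures that grow while the parent fails should be confirmed by PCR for the reporter before she freezes them.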